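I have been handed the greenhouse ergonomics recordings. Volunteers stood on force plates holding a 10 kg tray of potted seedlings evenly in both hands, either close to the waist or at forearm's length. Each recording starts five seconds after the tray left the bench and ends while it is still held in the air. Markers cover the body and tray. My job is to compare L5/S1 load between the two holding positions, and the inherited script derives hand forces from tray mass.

I should keep the script and run the comparison as planned. Each hand gets F = −(m/2)(a − g), where m is tray mass, a its acceleration and g the gravity vector. For a motionless tray, that is about 49 N downwards.

When would I distrust this? It goes wrong while a bench and the hands share the weight, because the equation gives everything to the hands. In the opening and closing quarters of a lift, that can inflate spinal peaks by as much as a quarter and pull them towards pickup or placement. I would then want instrumented handles.

These recordings contain no such moment. The hands support the whole tray in every frame, and the question concerns holding alone.

I will therefore run inverse dynamics and compare positions within each volunteer. Experience with modelled hand forces is mixed across labs, so I will confirm that my largest vertical pelvis residual is below 5% of peak net external force, since a mean could conceal a spike. Then I will report the results as holding loads.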